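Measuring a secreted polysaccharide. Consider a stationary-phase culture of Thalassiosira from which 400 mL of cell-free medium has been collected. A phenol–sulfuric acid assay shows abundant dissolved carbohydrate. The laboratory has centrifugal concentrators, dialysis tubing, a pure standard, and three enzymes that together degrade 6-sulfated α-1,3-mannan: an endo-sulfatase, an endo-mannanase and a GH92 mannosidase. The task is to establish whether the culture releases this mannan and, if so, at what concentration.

Enrich the mannan by anion exchange before adding any enzyme. Concentration and dialysis retain other polymers, and active enzymes can fail completely in that mixture, so a negative obtained from it is inconclusive. The evidence for this is qualitative and the inhibitor is unknown, but digesting portions before and after chromatography will test it locally.

Wash the loaded column with 1.35 M NaCl, elute with 2.5 M and desalt. For an unfamiliar strain, first locate the mannose-rich salt fractions by acid hydrolysis. Digest with each enzyme at 0.01–0.1 mg/mL in 10 mM MOPS, pH 7.5, containing 0.5 M NaCl and sea salts.

The product is chiefly mannose-6-sulfate. Measure it as reducing sugar with PAHBAH, or add an exo-acting mannose-6-sulfate sulfatase before assaying free mannose. Subtract a heat-inactivated control and calibrate against digested standard. Then calculate:

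Concentration = mannan mass in eluate ÷ (fractional recovery × culture volume).

Determine recovery with a known load, expecting about 0.8. Report "not detected" only if added mannan gives comparable gains in purified sample and buffer.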